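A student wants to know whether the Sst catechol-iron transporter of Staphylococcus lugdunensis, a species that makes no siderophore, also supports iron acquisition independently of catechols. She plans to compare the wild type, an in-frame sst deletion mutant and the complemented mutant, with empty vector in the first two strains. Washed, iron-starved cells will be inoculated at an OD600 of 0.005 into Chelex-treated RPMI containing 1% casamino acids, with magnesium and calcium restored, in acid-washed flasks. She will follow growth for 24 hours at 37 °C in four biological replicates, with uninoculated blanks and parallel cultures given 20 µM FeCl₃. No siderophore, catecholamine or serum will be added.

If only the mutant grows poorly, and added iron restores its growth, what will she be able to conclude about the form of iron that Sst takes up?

Growth in this experiment tells us whether cells obtained enough iron, but it carries no record of what that iron was bound to. To argue for uptake without catechols, the student must rely on the medium containing none.

Some alternative explanations are well controlled. The in-frame deletion and complementation tie the defect to sst, and the empty vectors account for plasmid burden. Rescue by FeCl₃ argues against a general growth defect. Washing, starvation and the small inoculum make carryover unlikely to matter, and the species supplies no siderophore of its own. Notice, however, that 20 µM iron can enter through other systems, so the rescue says nothing about the substrate of Sst.

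Now consider the ingredients. Casamino acids are a hydrolysate of a biological material, and both they and RPMI supply tyrosine. Adding one hydroxyl group to the tyrosine ring gives DOPA, a catechol, and this can happen through oxidation during manufacture, storage or incubation. Chelex removes metal ions and cannot be relied on to remove such compounds. The uninoculated blanks would not reveal them either.

Could a trace be enough? Tyrosine is present at roughly 100 µM or more, so converting one part in a thousand would yield about 100 nM DOPA. That is on the scale of the iron a starved culture needs, and a high-affinity transporter is suited to collecting scarce complexes. We cannot say that this much is present, but if it were, Sst doing its known job could produce the entire predicted pattern. A different ligand in the hydrolysate could do so too.

She can therefore conclude with good confidence that Sst supports iron-limited growth without added catechols, while the form of iron remains unknown. To go further, she should repeat the comparison with fresh, pure amino acids in place of the hydrolysate and measure catechols in the fresh and spent medium at nanomolar sensitivity. A defect that persists when catechols are too scarce to supply the iron would support an independent route, though it would still not establish that Sst carries free iron.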